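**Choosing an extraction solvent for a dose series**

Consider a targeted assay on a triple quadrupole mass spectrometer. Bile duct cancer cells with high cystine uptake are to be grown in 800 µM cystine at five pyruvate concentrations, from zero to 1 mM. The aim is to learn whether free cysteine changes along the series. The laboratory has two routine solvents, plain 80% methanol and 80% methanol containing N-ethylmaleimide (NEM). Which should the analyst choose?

Most analysts would choose NEM because it protects thiols. It is needed, but this design requires both solvents, on parallel wells.

Pyruvate binds cysteine in these cells as the adduct 2MTDC, which NEM extraction depletes. An irreversible thiol trap draws cysteine from any adduct that reverses during handling, whatever instrument follows. Cys–NEM therefore represents chemically available cysteine, and a flat curve may conceal a decline in the free form. Matching pyruvate, the usual precaution, is impossible in a pyruvate series.

1. At each dose, extract wells for Cys–NEM in 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7.
2. Extract sister wells in 500 µL of plain 80% methanol each. Reserve unspiked extract for 2MTDC and triose phosphates. It retains more adduct but cannot quantify cysteine.
3. Prepare relative standards for the irreversible conjugates 1DC and 3GC. React 2.5 mM 3,3-D2-cysteine with 1 mM dihydroxyacetone phosphate or, separately, glyceraldehyde-3-phosphate, respectively. Dilute each in ten volumes of NEM solvent, then dilute the 3GC solution 1:10 in the 1DC solution.
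4. Reconstitute the other dried samples in this mixture at 40 µL per µL of cell volume. Both conjugates tolerate NEM. Verify peaks by retention time and MS/MS.
5. Size the bound pool at zero and 1 mM pyruvate. Pass a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents, and use it to express the 2MTDC lost with NEM as a share of Cys–NEM.
6. Assay spent medium for exported conjugates.

Pyruvate at 1 mM lowers both conjugates, probably by lowering free cysteine, although it may instead drain triose phosphates. The conjugates give no concentration and count as supporting evidence only when triose phosphates and export are steady.

Where the bound share is small, retain the ordinary assay. Where it is substantial and changes with dose, plot 2MTDC separately beside chemically available cysteine.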